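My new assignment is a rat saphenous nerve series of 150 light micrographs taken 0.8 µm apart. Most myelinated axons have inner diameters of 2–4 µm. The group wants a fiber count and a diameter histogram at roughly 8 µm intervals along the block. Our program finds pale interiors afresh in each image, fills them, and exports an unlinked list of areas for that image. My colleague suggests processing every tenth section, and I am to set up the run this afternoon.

Small axons and omitted sections make me pause, so I should check whether the familiar trouble applies. It arises when a tracer carries a seed from one image into the next. Over a longer gap, a narrow axon wanders or changes shape enough for that seed to miss, and the extra failures outweigh the saving in images.

Here the program finds every interior afresh. Nothing passes between images, and the requested counts and histograms do not depend on knowing which profile continues which axon. A section will be equally easy to measure whether or not I process its neighbors. Using fewer really does mean less checking.

I will take every tenth section as suggested, which gives 15 images at the required 8 µm interval. I will work in grayscale, look over the outlines for leaks and missed fibers, and delete any pale spaces between sheaths that were counted as axons. Then I will convert areas with d = 2√(area/π) and report a count and histogram for each level.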